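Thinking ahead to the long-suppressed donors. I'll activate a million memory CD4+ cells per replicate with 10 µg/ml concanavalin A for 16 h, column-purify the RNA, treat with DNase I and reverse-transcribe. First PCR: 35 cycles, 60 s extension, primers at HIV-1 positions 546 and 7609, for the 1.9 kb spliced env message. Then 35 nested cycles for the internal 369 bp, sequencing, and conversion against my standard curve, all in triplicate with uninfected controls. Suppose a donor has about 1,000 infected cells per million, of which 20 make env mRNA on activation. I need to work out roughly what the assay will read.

Let's put two numbers on the board: about 1,000 cells carrying proviral DNA, and 20 making env message. With a fiftyfold excess of infected cells, we should ask whether DNA could get counted, especially as the inner primers may not distinguish it from cDNA.

Suppose, roughly, that the column passes a few percent of the DNA and DNase leaves 1% of that amplifiable. We are already below one provirus per replicate. On a full-length provirus, our outer primers are about 7 kb apart, which a 60 s extension copies very poorly, while the 1.9 kb spliced product can amplify exponentially. Deleted proviruses could give shorter products, but only a subset would retain both outer sites and the inner target. Against that, our 20 induced cells should each supply many transcripts. We would need a substantial failure of DNA removal to shift the answer. A donor no-RT reaction would reveal that, whereas uninfected controls would not.

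Next we ask whether 70 cycles preserve quantity. The nested reaction can reach a plateau, compressing differences in input. Standards processed identically account for moderate compression, but cannot rescue a flat response, so we need our curve to be still rising around 20 cells. We can see that directly in the standards. The conversion also assumes similar message per cell in standards and donor cells, so a twofold mismatch would shift the estimate about twofold. That limits precision without pulling us towards the total of 1,000.

We should expect roughly 20 env-expressing cell equivalents per million, about 2% of the infected cells. Sampling alone gives a standard deviation of about 4.5 cells, so replicates between roughly 10 and 30 would be unsurprising, with some extra scatter from transcript output. That reading measures the reservoir inducible under these conditions, and carried-over DNA should add little or nothing.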